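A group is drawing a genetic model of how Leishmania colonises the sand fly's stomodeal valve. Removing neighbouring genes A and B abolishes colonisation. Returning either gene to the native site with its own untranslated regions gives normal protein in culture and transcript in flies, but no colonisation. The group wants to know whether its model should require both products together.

Requiring both assumes that each was present alone and failed. Rescue needs transcription, protein accumulation in the fly, and a protein that suffices. Fly RNA establishes only the first condition. Culture protein cannot establish the second, because post-transcriptional control can differ between environments. Failure therefore cannot yet disprove the third.

Immunostain gut-derived cells from each add-back beside a rescuing, intact whole-locus line, matching stages by morphology. Draw the joint requirement only if both single lines express properly. Otherwise leave it undecided, since absent protein could either produce or reflect arrested development.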